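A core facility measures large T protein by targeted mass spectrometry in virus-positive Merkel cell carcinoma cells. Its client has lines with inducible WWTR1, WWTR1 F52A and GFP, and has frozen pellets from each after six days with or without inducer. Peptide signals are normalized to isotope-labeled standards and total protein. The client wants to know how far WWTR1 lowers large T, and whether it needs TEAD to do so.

A quick ratio of wild-type to F52A would count any rise caused by the mutant as repression by the wild-type protein. To see why, consider what produces each signal.

An uninduced line contains some amount B of large T. Adding inducer and expressing a foreign protein multiplies this by a roughly shared factor D. Wild-type WWTR1 contributes a further factor w, and the mutant contributes m.

1. Divide each induced signal by its uninduced partner. Each line's B cancels, leaving D for GFP, Dw for wild-type and Dm for F52A.

2. Take log2 of each ratio and call it L.

3. Subtract GFP to remove D. This gives W = L(wild-type) − L(GFP) = log2(w) and M = L(F52A) − L(GFP) = log2(m).

4. Report W and M separately, with two-sided tests across independent inductions. Choose the number of replicates from pilot variance.

The quick ratio gives w/m, which equals w only when m is 1. Yet F52A retains other interaction domains and can raise large T in these cells, for unknown reasons. If w were 0.5 and m were hypothetically 2, twofold repression would look fourfold. No gain in instrument precision removes that error.

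5. Confirm that only wild-type induces the TEAD target CCN1. This checks the binding defect but places no constraint on m.

6. Read the signs. Negative W with zero or positive M supports TEAD-dependent repression, which may be indirect. Positive M also reveals mutant activity. Similar shifts in both suggest a TEAD-independent effect or overexpression stress.

7. Check agreement with RNA collected around day 3, before viability falls.

Evidence for the rise in large T comes from one cell line, so estimate m in the client's cells before assuming any value for it.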